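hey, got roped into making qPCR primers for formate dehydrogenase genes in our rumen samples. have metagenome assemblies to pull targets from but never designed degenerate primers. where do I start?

Start by deciding whose formate dehydrogenase you want to count, because the family is too diverse for one primer pair. In the rumen, methanogen fdhA and bacterial fdhF-like genes need separate assays. I'd aim for two or three abundant clades, with one pair each.

Pull the catalytic subunits from your assemblies with KofamScan, add rumen references from Hungate1000, align the proteins with MAFFT and build a quick tree. That defines your clades and exposes relatives such as nitrate reductases. Check apparently truncated genes, as selenocysteine codons get read as stops. Include E. coli FdhF in the alignment and require every target, whatever its score, to have cysteine or selenocysteine opposite its metal-binding residue 140. Complex I NuoG looks similar but lacks this ligand, and would give you primers for the wrong gene.

For each clade, make a codon alignment with PAL2NAL and find conserved sites, or let DECIPHER suggest primers. Aim for 18 to 24 bases, melting temperatures near 60 °C and an 80 to 200 bp product. Keep degeneracy at about 16-fold or less per primer, with none in the last three bases at the 3′ end. If you need much more, split the clade or target its commonest variants with ordinary primers.

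Screen candidates against your full assemblies for off-target matches, then order two or three pairs per clade. Try 400 nM primers across a 54 to 64 °C gradient, and sequence the products to confirm identity. You want one band and 90 to 110% efficiency on a synthetic standard. Run a tenfold sample dilution too, since rumen extracts often inhibit PCR.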